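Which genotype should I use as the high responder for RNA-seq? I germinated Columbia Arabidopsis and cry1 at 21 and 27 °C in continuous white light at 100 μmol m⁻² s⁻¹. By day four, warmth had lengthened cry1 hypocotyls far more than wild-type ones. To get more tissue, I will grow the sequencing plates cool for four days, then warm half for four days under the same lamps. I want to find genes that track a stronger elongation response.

Do not label cry1 the high responder, because your new schedule can reverse the ranking. Without long nights, CRY1 masks the response at 100 in seedlings warmed from germination. After four cool days, or from germination at about 10, wild type responds strongly and exceeds cry1 in percentage terms. Evidence for this reversal is thin, so measure both genotypes under your exact sequencing intensity, schedule and day length. Assign labels using 100 × (L27 − L21)/L21, where L is mean length. Inspect absolute lengths too, since a tall cry1 baseline lowers its percentage.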